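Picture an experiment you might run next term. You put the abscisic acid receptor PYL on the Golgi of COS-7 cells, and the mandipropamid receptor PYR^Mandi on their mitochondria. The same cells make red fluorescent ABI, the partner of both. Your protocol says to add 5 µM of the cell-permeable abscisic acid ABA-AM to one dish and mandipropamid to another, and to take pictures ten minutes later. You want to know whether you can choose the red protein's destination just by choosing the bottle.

The number that would stop a specialist is five micromolar. At that dose, ABA-AM weakly sends ABI to PYR^Mandi too, so behind your bright Golgi there will be some mitochondrial recruitment. Why? Perhaps the engineered pocket still binds abscisic acid, or perhaps the receptor associates with activated PYL complexes. We don't know. Mandipropamid, meanwhile, does not detectably activate PYL, so a clean result one way tells you nothing certain about the other.

Here is what you do. Start at 200 nanomolar, which in these cells still recruits within ten minutes and leaves off-target binding under a tenth of complete binding. Don't memorize that as a safe limit. Put each receptor in its own cells with red ABI, and give each one vehicle, the right bottle and the wrong bottle, at your actual dose and time. If wrong looks like vehicle, confirm it with the receptors together. If it doesn't, first try turning that dose down, and see whether the right destination still fills. Claim control of the destination only when delivery is adequate and the leftover leak is one you can live with.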